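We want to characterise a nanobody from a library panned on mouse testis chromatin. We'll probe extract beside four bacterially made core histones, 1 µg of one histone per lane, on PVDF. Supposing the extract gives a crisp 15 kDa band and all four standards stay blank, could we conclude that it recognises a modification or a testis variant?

Not yet. Your comparison also swaps a natural mixture for separated components. Neighbouring molecules can contribute contacts or maintain a binding shape, so stripped-down targets often perform poorly. Beads carrying malaria coat protein, for instance, need much more antibody to be engulfed than live parasites do, possibly because they lack the natural coat's dense arrangement.

Your standards lack their histone partners as well as modifications. You could therefore spend months pursuing a variant when ordinary histones are the target.

A nanobody specific for the H2A–H2B dimer can give exactly your pattern, probably because the two migrate together and reassociate after transfer. One band needn't mean one polypeptide. Repeat with H2A plus H2B, H3 plus H4, and all four beside the singles, keeping 1 µg of each. Verify any pair-only signal by overlaying blotted histone with soluble partner, and by ELISA on singles, dimers, tetramers and nucleosomes, diluted from 10 µg/mL. Turn to modifications and variants once the complexes fail too.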